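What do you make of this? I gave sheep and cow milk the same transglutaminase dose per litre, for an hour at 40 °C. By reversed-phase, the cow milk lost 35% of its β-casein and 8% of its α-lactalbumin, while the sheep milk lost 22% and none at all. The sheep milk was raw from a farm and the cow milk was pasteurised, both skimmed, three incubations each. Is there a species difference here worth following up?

I wouldn't call it a species difference yet, because heat treatment and enzyme-to-protein ratio could explain the whole gap.

Sheep milk typically has about 5.5 to 6% protein against 3.3% in cow milk, so it received only about 60% as much enzyme per gram. It also contains considerably more β-casein. With illustrative starting values of 16 and 10 g/L, losses of 22% and 35% both come to about 3.5 g/L. Do that calculation with your own concentrations first, as the difference may disappear.

Heat history pushes the same way. Raw milk contains a heat-sensitive transglutaminase inhibitor, and heating also makes whey proteins more accessible, although ordinary pasteurisation has only a modest effect on either. If the cow milk was high-temperature pasteurised, that could well account for the α-lactalbumin result. I'd put little weight on 8% versus none anyway. It may be within your scatter, and cross-linked products may elute under α-lactalbumin and hide a loss in either milk, so an unchanged peak doesn't show that it was spared. Measuring it in pH 4.6 supernatants, without a heat stop, should reduce that overlap. Some products may stay soluble, so also compare treated and control monomer bands by SDS-PAGE, with calibrated densitometry if you want a percentage.

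For the next attempt, get both milks raw, skim them, and split each into an unheated portion and one heated identically, say at 80 °C for five minutes. Dilute the sheep milk to the same casein content, ideally with its own ultrafiltration permeate to preserve the mineral balance, or simply dose per gram of protein if you have none. Use about 10 U/g at 40 °C, check the pH, and sample at 0, 15, 30, 60 and 120 minutes, with a zero-enzyme control for each portion. Compare initial rates of β-casein loss, which are more informative than a single endpoint.

Use at least three independent lots per species, since three incubations of one milk only measure your repeatability. If the gap survives matching, it is worth pursuing. A difference confined to raw milk would point towards inhibitor levels, while one that persists after heating would make micelle structure and casein composition the next things to examine.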